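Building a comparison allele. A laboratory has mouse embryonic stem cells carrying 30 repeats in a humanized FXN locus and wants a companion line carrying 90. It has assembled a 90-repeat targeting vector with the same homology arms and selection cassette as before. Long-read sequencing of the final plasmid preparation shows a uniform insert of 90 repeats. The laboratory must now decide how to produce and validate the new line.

Ordinary gene targeting is appropriate. Expansion within cells becomes useful when longer vectors collapse. At FXN, that means making an adjacent break with wild-type Cas9 and screening hundreds of clones, because nicking may yield nothing. Reports on that approach are mixed, so it needs a local pilot. Here the vector already holds the desired tract intact, and there is no reason to wait for rare gains of uncontrolled size. Electroporate the vector, select colonies, confirm both integration junctions, and sequence across the repeat to check that all 90 copies remain.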